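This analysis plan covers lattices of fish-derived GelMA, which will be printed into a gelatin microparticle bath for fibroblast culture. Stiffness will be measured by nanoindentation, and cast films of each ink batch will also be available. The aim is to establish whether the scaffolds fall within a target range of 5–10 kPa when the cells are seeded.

The primary outcome will be the modulus of printed struts after bath removal, across about three independent batches. Cast films will serve only as comparators, matched for thickness, light exposure and rinsing. This is because porcine GelMA slabs printed in such baths are more than ten times softer than castings by rheometry, and swell about twice as much. We will plan for much softer struts, while checking the size of the gap for fish GelMA and indentation. A batch will meet the target only if its printed struts measure 5–10 kPa at seeding.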